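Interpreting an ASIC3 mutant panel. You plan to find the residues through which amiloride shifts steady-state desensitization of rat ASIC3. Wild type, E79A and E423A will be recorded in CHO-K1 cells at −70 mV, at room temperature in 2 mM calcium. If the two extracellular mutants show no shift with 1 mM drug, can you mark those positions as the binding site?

No. Both mutations abolish the shift, but they also make the drug-free midpoint about half to one pH unit more alkaline. Altered gating and lost binding are therefore indistinguishable.

Measure each mutant's baseline curve first. Then test wild type at −70 and +50 mV, keeping calcium and a sodium pipette solution constant. Condition for 20 seconds near pH 6.9 with and without amiloride, test at pH 6 without it, and normalize to responses from pH 8. An extracellular action would ordinarily be expected to persist, yet this protection nearly disappears at +50 mV.

Add the pore mutant G445C, coexpressed 10:1 with wild type. It weakens block and nearly removes the shift while preserving the baseline midpoint, in agreement with the voltage test. It might still disturb gating, since it barely functions alone and the mixed channels also lose amiloride's voltage-independent slowing of open-state desensitization.

If your results follow this pattern, report that the shift probably depends on the pore, and leave the binding site unassigned.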